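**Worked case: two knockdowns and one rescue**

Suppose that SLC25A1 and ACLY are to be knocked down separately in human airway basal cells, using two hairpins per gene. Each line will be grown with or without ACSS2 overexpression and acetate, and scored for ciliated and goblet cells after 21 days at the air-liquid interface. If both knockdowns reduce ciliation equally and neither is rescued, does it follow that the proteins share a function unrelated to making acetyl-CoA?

The argument moves from showing that a pathway is needed to assuming that any supplier of its product will do. Matching defects at consecutive steps support only the first claim. A second supplier can fail even when the product is essential, probably because the cell holds functionally separate stocks of it.

In this design, the carrier and the lyase are the consecutive steps, and ACSS2 is the second supplier. Reading its failure as an exclusion would send the investigator searching for a new function when the familiar one could explain both defects.

The conclusion therefore does not follow. Acetyl-CoA from acetate is not a dependable substitute for that from citrate in this fate decision. After SLC25A1 knockdown, the bypass generally depresses ciliation further, even though ACSS2 adds to the cell's total. Overexpression may also be damaging in itself.

The missing experiment restores citrate in the SLC25A1 line, where ACLY remains available to cleave it. Express SLC13A5 to provide a way in, compare cultures with and without added citrate, and confirm the intracellular increase. Expect partial rescue only when both are present. That outcome, together with the matching ACLY defect and the failed bypass, would support a requirement for the citrate route.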